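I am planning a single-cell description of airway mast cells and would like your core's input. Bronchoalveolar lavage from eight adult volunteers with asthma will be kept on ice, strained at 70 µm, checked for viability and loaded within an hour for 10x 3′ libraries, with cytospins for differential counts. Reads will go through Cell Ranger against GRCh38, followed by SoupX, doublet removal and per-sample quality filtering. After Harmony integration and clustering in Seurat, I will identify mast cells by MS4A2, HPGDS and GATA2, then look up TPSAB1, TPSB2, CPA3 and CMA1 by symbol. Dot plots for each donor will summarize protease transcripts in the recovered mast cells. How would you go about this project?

Your handling should suit these cells. Lavage avoids enzymatic digestion, and an hour on ice leaves little opportunity for transcriptional change. Identifying mast cells independently of their proteases also avoids circularity. Basophils share some of your markers, but KIT expression will be in the same data to help distinguish them.

Recovery is less certain. If mast cells make up roughly 0.1 to 0.5% of the lavage, 8,000 recovered cells would include only 8 to 40. That limits precision, although your description is sensibly confined to recovered cells, and sparse donors will be obvious. Ambient RNA is a minor concern because the dominant macrophages contribute few of these transcripts.

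The less visible risk comes during read assignment. TPSAB1 and TPSB2 are nearly identical, and many short 3′ reads cannot distinguish them. Cell Ranger generally leaves reads that fit both genes equally well out of the count matrix. Moreover, TPSAB1 can encode alpha or beta tryptase and varies in copy number, so a donor's alleles can influence which reads survive and which symbol receives them. You could get clean clusters and strong dots for both genes, yet see donor differences that partly reflect how well each genotype matches GRCh38. Viability checks, cytospins, SoupX and Harmony would not reveal this. CPA3 and CMA1 are much less ambiguous, so tryptase could also look artificially low beside them.

I would keep the collection and clustering as planned and make one change: recount TPSAB1 and TPSB2 from the reads as a single combined tryptase feature, retaining reads shared between them and counting each UMI once per cell. Adding the two existing rows would not recover the discarded molecules. Plot that feature alongside CPA3 and CMA1. I am confident that separate tryptase dots risk misleading you, though less sure how large the distortion would be in these eight donors.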